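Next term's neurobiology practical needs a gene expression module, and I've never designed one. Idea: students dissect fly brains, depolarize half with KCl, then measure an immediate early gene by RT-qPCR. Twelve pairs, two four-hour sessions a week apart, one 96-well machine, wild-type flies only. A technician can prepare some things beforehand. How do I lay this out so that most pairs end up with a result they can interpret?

I would measure hr38, with dissection, stimulation and lysis in week one and qPCR in week two, and have the technician make the cDNA in between. Allow 90 minutes in KCl, because the response builds slowly and an hour gives only two- to threefold induction, easily lost in beginners' scatter. Treat each pair as one biological replicate and pool the class data.

Beforehand, the technician should run the exact protocol twice, validate primers for hr38 and the reference gene RpL32, and freeze enough proven control and stimulated cDNA for everyone. That cDNA is your best insurance. Spare brains dissected on the day will also help, because dissection is where beginners struggle most.

In session one, allow 30 minutes for teaching and practice, then an hour to collect ten brains per pair in cold saline. Ragged optic lobes are acceptable. Students split the brains between normal saline, such as HL3.1, and saline with 85 to 90 mM KCl, reducing NaCl to preserve osmolarity. After 90 minutes at room temperature, they homogenize in lysis buffer and freeze at −80°C, with the last hour covering lysis and overruns. Have them count the brains under the microscope after removing the saline, as these easily vanish up the tip. The technician then does low-input column preps with DNase, followed by reverse transcription.

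In session two, give each pair one eight-tube strip for two conditions, two genes and duplicate wells. That fills all 96 positions, so plan two runs of about 75 minutes with a fast SYBR mix, six pairs per run. Each then has room for the prepared cDNA, water and no-RT controls. Use 20 µl reactions made from 15 µl of aliquoted mix and 5 µl of diluted cDNA, since novices pipette small volumes poorly. While the machine runs, teach ΔΔCt on the pilot data, then finish by plotting every pair's result and testing the paired ΔCt values. Pairs whose reference gene fails can analyze the prepared samples.

If the pilot's induction does not clearly exceed its scatter, test whether 120 minutes helps and still fits the session. If it remains unreliable, heat shock whole flies at 37°C for 30 minutes and measure Hsp70. You lose the neuronal activity angle, but the induction is huge and needs no dissection.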